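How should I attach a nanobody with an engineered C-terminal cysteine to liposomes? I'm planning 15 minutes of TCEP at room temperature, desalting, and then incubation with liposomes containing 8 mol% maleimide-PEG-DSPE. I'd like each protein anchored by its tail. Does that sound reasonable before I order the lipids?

Best answer: Those conditions can give an unexpectedly heavy conjugate, probably because TCEP also opens the buried disulfide, which then picks up extra PEG-lipids. The evidence is only unquantified gels of one nanobody, so check your product beside free protein by SDS-PAGE. Reducing for 5 minutes at room temperature, or 15 minutes on ice, lessens the heavy band while coupling stays efficient. Halving the maleimide also makes the pattern look closer to single attachment. Use either gentler reduction, and order enough for 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE.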